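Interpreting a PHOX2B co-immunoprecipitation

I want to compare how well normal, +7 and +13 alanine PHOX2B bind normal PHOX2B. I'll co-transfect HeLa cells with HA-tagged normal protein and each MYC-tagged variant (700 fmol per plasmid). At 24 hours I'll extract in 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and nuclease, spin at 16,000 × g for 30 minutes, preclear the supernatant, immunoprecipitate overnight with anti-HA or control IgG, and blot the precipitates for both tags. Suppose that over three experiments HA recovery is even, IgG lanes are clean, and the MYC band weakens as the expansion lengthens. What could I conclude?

A co-immunoprecipitation samples only the protein that remains soluble after the spin. Longer polyalanine tracts promote aggregation, especially on overexpression, and NP-40 with deoxycholate may leave those aggregates in the pellet. That loss would increase with expansion length, producing your pattern even with unchanged binding. Even HA recovery and clean IgG lanes say nothing about how much MYC protein was available.

You could conclude only that less expanded protein was recovered with normal PHOX2B. Blot both tags in total lysate, cleared input and SDS/urea-solubilised pellet. If soluble MYC inputs are comparable and recovery still falls, weaker association is supported. If input falls in step, solubility or expression could explain the result.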